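A movement scientist naturally assumes that volunteers told to reach straight have dropped the aiming strategy they learned for a skewed cursor. Some of it probably lingers, inflating the estimate of automatic learning that these trials are meant to isolate.

A yeast geneticist similarly trusts glucose to shut off a sugar-controlled gene. Yet a potent enzyme under that control can still stunt growth, probably because a few molecules get made. Each field has a reference condition containing some of what it supposedly excludes.

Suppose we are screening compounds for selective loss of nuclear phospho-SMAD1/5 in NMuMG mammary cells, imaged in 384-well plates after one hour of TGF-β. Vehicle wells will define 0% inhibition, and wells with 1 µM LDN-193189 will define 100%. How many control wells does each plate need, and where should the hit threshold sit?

Both answers depend on an unmeasured zero. When such a reference retains activity, everything scaled to it shifts. The LDN-193189 wells are our straight reaches or glucose plates, so the assay window will shrink and partial inhibitors will score as complete. Extra wells cannot correct that.

Although this dose extinguishes BMP-induced SMAD1/5 phosphorylation, it leaves part of the TGF-β response, possibly because drug-bound ACVR1 still delivers SMAD1/5 to TGFBR1. Unlike the yeast leak, this remainder can be removed with a second drug.

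1. Pilot 1 µM LDN-193189 with 0.125–0.25 µM SB-431542.
2. Select the lowest dose that matches unstimulated phospho-SMAD1/5 while largely preserving phospho-SMAD2.
3. Define 100% inhibition with that mixture.
4. Set well numbers and the threshold from its scatter and its separation from vehicle.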